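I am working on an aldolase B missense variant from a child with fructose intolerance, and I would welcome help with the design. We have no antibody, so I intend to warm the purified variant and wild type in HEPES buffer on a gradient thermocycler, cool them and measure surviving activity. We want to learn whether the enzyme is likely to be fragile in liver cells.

The standard comparison uses buffer alone, but it omits the crowding that drives damaged proteins together in cells, so a fragile variant can pass as normal.

Heat each enzyme both in HEPES and in HEPES containing 30% (w/v) Ficoll 70. Cool, equalize Ficoll by dilution, and measure activity against each mixture's unheated control. Find the half-inactivation temperatures. If the variant falls further below wild type in Ficoll, buffer understated its defect. How often this happens is unknown, so replicate the comparison and check it with dextran and sucrose.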